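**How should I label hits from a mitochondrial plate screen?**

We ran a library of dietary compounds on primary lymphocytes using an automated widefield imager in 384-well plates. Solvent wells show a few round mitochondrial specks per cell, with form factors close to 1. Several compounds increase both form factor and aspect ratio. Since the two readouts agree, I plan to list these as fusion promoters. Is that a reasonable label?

**Best answer**

Call them shape-change hits until you know whether the mitochondria got larger or smaller.

Your solvent wells sit at the floor of form factor, which is perimeter²/(4π × area). A circle scores 1, but a circle dividing into two equal, touching circles scores 2. That pair also has a higher aspect ratio, so both readouts can rise through fission. Widefield optics can blur the neck until the pair resembles a rod, and they can inflate object size by merging neighbors.

Look through the raw hit images for buds, dumbbells and clusters. Then repeat your leading compounds and the solvent control with several donors, fixing cells for transmission electron microscopy at the screen's endpoint. Measure the greatest distance across each mitochondrial profile, aiming for 100–150 per treatment. Examine the full distributions alongside donor averages.

Let those sizes sort your hits. Smaller profiles point to fragmentation, and longer ones accompanied by unbroken tubules point to elongation. Your list could contain both kinds. Showing that a compound speeds up fusion would take live imaging.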